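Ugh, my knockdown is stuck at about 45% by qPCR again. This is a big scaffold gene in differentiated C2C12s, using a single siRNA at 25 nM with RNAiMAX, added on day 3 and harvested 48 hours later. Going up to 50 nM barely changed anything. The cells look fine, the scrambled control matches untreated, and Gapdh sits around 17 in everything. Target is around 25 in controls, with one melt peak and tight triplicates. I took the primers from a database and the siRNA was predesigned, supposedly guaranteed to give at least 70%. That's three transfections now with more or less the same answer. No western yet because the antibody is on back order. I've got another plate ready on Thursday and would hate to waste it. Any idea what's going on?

My best bet is that your primers also count transcripts the siRNA can't hit. Big scaffold genes often have alternative promoters and splice forms, which would explain a reproducible plateau despite doubling the dose. Next comes poor delivery into myotubes, then simply a weak siRNA.

Before Thursday, map the siRNA and both primers onto the isoforms in Ensembl or UCSC, ideally alongside C2C12 RNA-seq. Order primers flanking the siRNA site and run your existing cDNA. If knockdown jumps to 70% or more, the siRNA works, and you only need another if the surviving isoforms matter to you.

On Thursday, compare your current siRNA, two new ones against exons shared by the relevant isoforms, scrambled, and a validated positive control such as Hprt or Ppib, all at 25 nM for 48 hours. If the positive control also stalls, delivery is the problem. If it reaches about 80% and only the new siRNAs work, switch to those.

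Even if nothing arrives in time, you can try 1.5 times the RNAiMAX and, if the cells are young enough, transfect at the switch to differentiation medium and again on day 2. Watch fusion, since earlier knockdown can affect it. Freeze spare wells at 72 and 96 hours for the western, because large scaffolds often turn over slowly.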